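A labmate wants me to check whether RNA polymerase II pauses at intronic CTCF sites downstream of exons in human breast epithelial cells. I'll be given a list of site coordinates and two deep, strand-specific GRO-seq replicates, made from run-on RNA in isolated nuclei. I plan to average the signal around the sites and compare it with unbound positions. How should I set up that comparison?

These are the sites where polymerase ChIP-seq misleads. They are over-represented in input chromatin, so averaged ChIP reads rise two- to threefold, and a comparison with unbound positions looks like pausing. With ChIP data I would need matched input at both groups.

My reads, though, come from nascent RNA. They don't sample a pool of fragmented chromatin DNA, so that bias has no route into the signal and there is no chromatin input to divide by. The direct comparison is appropriate.

I'll pair each site with an unbound position in the same transcript, equally far from a splice site, which matches expression and position relative to the exon. I'll orient the windows by direction of transcription, keep sense-strand reads, scale for library size and average in bins. Shuffling labels within pairs will show how large a difference chance produces, and I'll check that a few very active genes don't dominate.

I'll go ahead as planned, and report evidence of pausing if both replicates peak at the sites relative to their controls.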